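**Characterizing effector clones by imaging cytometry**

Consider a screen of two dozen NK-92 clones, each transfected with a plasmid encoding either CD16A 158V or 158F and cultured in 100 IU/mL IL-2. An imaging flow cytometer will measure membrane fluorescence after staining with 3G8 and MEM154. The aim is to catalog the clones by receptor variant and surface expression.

Assign each clone's variant by sequencing its cDNA, and use the 3G8 images to confirm surface receptor. Although MEM154 is V-specific and can type fresh primary NK cells, it stains NK-92 transfectants weakly even when they express V, and it distinguishes the variants poorly. Low receptor abundance is the likely cause, but whether brighter detection would restore typing remains unknown. A clone with a clear 3G8 outline and a faint MEM154 outline could therefore carry either variant. Catalog it as CD16-positive, and let its sequence decide between V and F.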